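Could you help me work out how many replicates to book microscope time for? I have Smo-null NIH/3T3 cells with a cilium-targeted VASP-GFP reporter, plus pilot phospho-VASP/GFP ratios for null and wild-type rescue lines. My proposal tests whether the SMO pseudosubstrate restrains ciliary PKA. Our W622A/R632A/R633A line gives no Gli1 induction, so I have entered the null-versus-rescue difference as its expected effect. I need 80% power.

Revise the effect size before calculating anything. The triple mutant can suppress this reporter much as wild type does, despite its transcriptional failure. Its true difference from rescue may be near zero, leaving your design badly underpowered.

Build the main comparison around A635S, which is meant to convert the pseudosubstrate into something PKA phosphorylates and releases. It impairs suppression, but may fall short of the null signal. Findings differ across labs, so pilot both mutants at matched ciliary SMO levels to check this.

For 80% power at a two-sided 5% threshold, start from n ≈ 16 × (s/d)² per group. Here, d is the A635S mean minus the wild-type mean, and s is the standard deviation among biological replicate means. If d is half your original figure, you need about four times as many replicates. Refine small estimates with a t-based calculation.

Keep the triple mutant in the proposal with two separate predictions, low phospho-VASP and no Gli1 induction, and budget for measuring both.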